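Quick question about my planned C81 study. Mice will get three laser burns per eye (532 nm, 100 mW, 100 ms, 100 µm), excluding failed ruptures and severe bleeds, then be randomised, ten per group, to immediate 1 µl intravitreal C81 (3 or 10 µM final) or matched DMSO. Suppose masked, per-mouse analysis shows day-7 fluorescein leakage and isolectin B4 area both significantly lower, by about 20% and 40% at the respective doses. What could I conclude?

The first thing I would weigh is whether the groups could have started with different injuries, since lesion size varies with focus, pigmentation and how cleanly Bruch's membrane ruptures. To explain your result, though, the burns would have to be systematically milder in the treated mice, and mildest at the higher dose, by enough to shift group means by 20% and 40%. You use fixed laser settings, exclude failed burns and bleeds before randomising, and analyse per mouse. The remaining variation is therefore chance scatter that your statistics already account for, and it is an unlikely source of an ordered dose response.

I would also consider whether the injection or solvent changed the lesions, but the matched DMSO group shares both. Isolectin B4 can label microglia and macrophages as well as endothelium, so some of the lost area could be inflammatory cells. It would have to be most of the loss to overturn the reading, and the parallel fall in fluorescein leakage, a separate measure of the vessels, argues against that.

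You could conclude that a single intravitreal dose of C81, given at the time of injury, dose-dependently reduces laser-induced choroidal neovascularisation and its associated leakage at day 7, by about 20% at 3 µM and 40% at 10 µM. Because leakage falls in step with area, smaller lesions may explain it without any separate effect on permeability. The result shows that C81 limits lesion development, while its molecular target and its ability to shrink established lesions remain separate questions.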